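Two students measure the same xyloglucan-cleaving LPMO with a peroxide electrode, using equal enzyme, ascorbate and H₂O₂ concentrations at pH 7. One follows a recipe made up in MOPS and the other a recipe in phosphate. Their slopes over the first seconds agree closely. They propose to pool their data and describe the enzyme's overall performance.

Agreement at the start does not make the conditions equivalent. Because a reduced LPMO cleaves many times, even the roughly tenfold slowing of reduction that phosphate sometimes causes stays invisible until re-reduction limits turnover. Phosphate may also bring inactivation forward. Susceptibility is little studied and must be established for each enzyme. Keep the datasets apart, extend both traces to completion, and test any premature plateau with more enzyme. Then lower ascorbate stepwise to 25 µM; diverging slopes suggest limiting reduction, which stopped-flow fluorescence can check. Tabulate reduction, starting rate and total turnover by buffer.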